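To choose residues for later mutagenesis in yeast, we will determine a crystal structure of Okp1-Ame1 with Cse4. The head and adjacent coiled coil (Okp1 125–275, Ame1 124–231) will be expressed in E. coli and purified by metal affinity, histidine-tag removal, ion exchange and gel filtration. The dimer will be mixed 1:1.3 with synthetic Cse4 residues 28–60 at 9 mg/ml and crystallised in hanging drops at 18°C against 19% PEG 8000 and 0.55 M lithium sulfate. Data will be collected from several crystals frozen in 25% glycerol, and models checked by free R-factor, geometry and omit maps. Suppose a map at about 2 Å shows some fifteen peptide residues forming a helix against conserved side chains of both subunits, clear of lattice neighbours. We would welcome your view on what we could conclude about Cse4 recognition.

Let's imagine that our yeast mutants make no sense despite a good free R-factor and clean omit maps, and work backwards. Those checks tell us what is in the crystal, so the step they cannot see is our choice of fragments. Could trimming have destroyed the real site or exposed a false one?

A destroyed site would most likely leave us with no ordered peptide. To mislead us, trimming would have to uncover a surface that happens to bind Cse4 in one defined pose, using conserved side chains from both subunits. We have kept the head and its adjoining coiled coil together, and the dimer has survived several purification steps. A composite, conserved site is much more likely to be native than accidental. The missing regions could add contacts or regulate access, but that would leave the observed contacts valid.

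Next, could crystallisation have forced the pose? We have roughly 0.35 mM dimer, so weak binding could be captured, and lithium sulfate could alter some salt bridges. But the helix is clear of lattice neighbours, and fifteen ordered residues make a substantial interface for casual sticking to explain. Could we instead have threaded the wrong part of our 33-residue peptide into the density? At about 2 Å, the side-chain pattern over four helical turns should fix both direction and register, so that is unlikely too.

We can therefore conclude that this segment of Cse4 binds as a helix at a conserved site formed jointly by Okp1 and Ame1, very probably as it does in the full-length complex. The structure does not establish the energetic importance of each contact, or show that the unseen residues are dispensable. It is a sound basis for mutagenesis: we should choose buried Cse4 side chains and their conserved partners on each subunit, avoid residues that hold the dimer together, and include an outward-facing helix position as a control.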